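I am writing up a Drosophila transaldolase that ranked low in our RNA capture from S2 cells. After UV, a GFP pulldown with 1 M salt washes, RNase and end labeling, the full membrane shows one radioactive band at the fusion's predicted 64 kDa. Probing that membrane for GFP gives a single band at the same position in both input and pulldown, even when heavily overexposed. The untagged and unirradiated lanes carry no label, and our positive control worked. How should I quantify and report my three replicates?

Your only radioactive band sits on your only GFP band, at the predicted mass, so you can score it in the ordinary way. Weak hits need more work when label runs away from the bulk of the protein, where it may mark a scarce form that binds well or a fragment produced in the lysate. Your full image and overexposed blot show neither.

Draw the same box around 64 kDa in every lane and subtract local background. Divide the radioactivity by the GFP signal in that box, using an unsaturated exposure for this calculation. Plot the values with and without UV for each replicate, keeping comparisons within a membrane. Show the uncropped images with the untagged lane and positive control.

You can report that the tagged transaldolase crosslinks to RNA in S2 cells, supporting the capture result. There is no extra species to score or identify. Avoid converting its brightness relative to the positive control into an affinity, because crosslinking and labeling efficiencies differ between proteins.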